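Why might a fly change its daily routine? Overexpress an enzyme in its clock cells, and activity may shift between day and night. But unrelated proteins can do this too, possibly by burdening the cell. Parental flies make no extra protein, so comparison with them confuses having this protein with having more protein.

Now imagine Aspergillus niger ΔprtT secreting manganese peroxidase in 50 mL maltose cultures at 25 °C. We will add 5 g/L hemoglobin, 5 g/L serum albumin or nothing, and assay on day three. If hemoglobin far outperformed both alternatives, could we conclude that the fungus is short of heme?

The plain flask is our parental fly, and the protein load comes along with heme just as the burden comes along with the enzyme. Any benefit from that load inflates the apparent need for heme. You'll object that we included an unrelated protein. We did, but here proteins aren't interchangeable, which the flies couldn't have told you.

Albumin gives only a small part of hemoglobin's gain. Soy protein or skim milk, with no heme, can give the whole of it, even without the protease regulator prtT, and hemin may give none. Not every laboratory finds this, so check. Add flasks with 5 g/L soy, 7.5 g/L milk and fresh hemin, matching hemoglobin's dose to each protein. If either protein equals hemoglobin, added heme is unnecessary for that titre.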